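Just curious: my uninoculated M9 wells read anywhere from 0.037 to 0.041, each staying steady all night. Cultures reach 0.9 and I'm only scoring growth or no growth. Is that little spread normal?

Yes, that's entirely normal. Readings of 0.037 to 0.041 are typical for clear medium in a microplate, and the spread comes from tiny differences in the plastic, the meniscus and the reader's optics. Each well staying steady all night is just what you want from a blank.

Your cultures rise about 0.86 above background, more than 200 times that spread, so it can't affect your calls. Subtract the average blank, about 0.039, and use one cutoff throughout. A corrected OD of 0.1 is a reasonable choice for growth, provided your inoculum starts well below it.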